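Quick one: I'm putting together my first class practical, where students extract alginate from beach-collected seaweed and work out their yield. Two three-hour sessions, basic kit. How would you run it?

I'd use an acid wash, carbonate extraction and ethanol precipitation, extracting in the first session and recovering the alginate in the second. Collect fresh-looking brown seaweed, ideally kelp, since reds and greens won't work. Beforehand, rinse it, dry it at 50 to 60 °C and grind it to about 1 mm.

For each pair, the work runs as follows:

- In session one, weigh 2.0 g of weed and stir it in 50 mL of 0.1 M HCl for 30 minutes to remove the calcium that holds the alginate in place. Strain and rinse.
- Stir the solids in 100 mL of 2% sodium carbonate at 60 °C for 90 minutes. Refrigerate until next time, or freeze if the gap is more than a few days.
- In session two, warm the extract and squeeze it through muslin, adding water if it is too thick. Filter paper will clog.
- Set aside a measured 5 mL, note the total volume, and stir the rest into two volumes of ethanol. Wind out the fibres, wash in 70% and then neat ethanol, and press dry.
- Spread them thinly on a preweighed dish and dry in a ventilated place. Once the ethanol has gone, finish overnight at 50 °C.

Drying is the catch, so arrange a five-minute weighing later or send round the weights. Yield is dry product divided by dry seaweed, times 100, corrected for the portion set aside. Expect roughly 15 to 35% from kelp as crude, brownish sodium alginate. Much higher figures usually mean trapped water or carbonate.

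While they wait, students can drip their reserved extract into 2% calcium chloride to see it gel. If ethanol is too costly, precipitate everything with calcium chloride, though calcium carbonate will inflate the yield unless you wash with dilute acid.

Use eye protection and keep ethanol away from hotplates. Do one trial with your actual seaweed, and save that extract as a spare for any group whose extraction fails.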